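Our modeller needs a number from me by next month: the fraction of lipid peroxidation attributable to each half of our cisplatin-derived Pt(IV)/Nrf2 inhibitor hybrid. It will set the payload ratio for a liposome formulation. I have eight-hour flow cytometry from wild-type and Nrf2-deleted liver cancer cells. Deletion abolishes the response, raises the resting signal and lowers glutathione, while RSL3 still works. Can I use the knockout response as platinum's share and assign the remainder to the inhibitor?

Measure how much hybrid each genotype takes up and cleaves before assigning any shares. At several times before and after eight hours, determine total cellular platinum, then quantify intact hybrid and released inhibitor by LC-MS. Platinum totals alone count unopened prodrug too.

Your subtraction assumes equal exposure to active drug. Yet Nrf2 deletion can restrict cystine supply and may slow the reduction that liberates both halves. Platinum would then score zero simply because it was never released. Neither the higher resting signal nor the RSL3 response rules this out.

Next, collect the inputs the model needs. In both genotypes, compare matched doses of hybrid, cisplatin, inhibitor, and cisplatin with inhibitor against vehicle. Use cisplatin itself, as a Pt(IV) control lacking the inhibitor still requires activation. A knockout that responds to cisplatin but not the hybrid points toward faulty entry or cleavage.

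Send raw baselines with the fold changes, plus absolute glutathione for treated and untreated cells of each line and its depletion, 1 − treated/vehicle. Your low glutathione does not prove slow activation, and a normal value would not exclude it, because protein cysteines can be the main reductant. Results vary among laboratories, so deplete wild-type cells with buthionine sulfoximine and see whether uptake or release changes.

Then add an Nrf2-overexpressing line to challenge the target while preserving reducing capacity. If the response shrinks without vanishing, model the dependence as partial.

Finally, interpret the exposure data. Less release at equal uptake invalidates the subtraction. Equal uptake and release support Nrf2 dependence, though platinum may still be required. If inhibitor alone suppresses Nrf2 target genes without oxidizing lipids, treat it as a possible sensitizer and choose the ratio from mixtures of the free agents. Meanwhile, tell your modeller only that the knockout shows no response at eight hours.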